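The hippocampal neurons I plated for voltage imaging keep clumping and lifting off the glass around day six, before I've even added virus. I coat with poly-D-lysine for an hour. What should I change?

Poor adhesion to the glass is the likeliest cause, so change the cleaning and coating first.

1. Soak coverslips in 1 M HCl overnight, rinse thoroughly and sterilize. Plasma cleaning suits glass-bottom dishes.
2. Coat overnight with fresh, high molecular weight poly-D-lysine at 0.1 mg/mL in 0.1 M borate buffer, pH 8.5. Rinse three times with sterile water, since free polymer is toxic.
3. Add laminin at 5 to 10 µg/mL for two hours at 37 °C, and don't let it dry.
4. Plate well-dissociated cells at about 25,000 to 50,000 per cm², and gently change only half the medium twice weekly.

Plate some on coated plastic alongside. If those also fail, check cell viability and your B-27 lot. If only the glass fails, try polyethyleneimine coating.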